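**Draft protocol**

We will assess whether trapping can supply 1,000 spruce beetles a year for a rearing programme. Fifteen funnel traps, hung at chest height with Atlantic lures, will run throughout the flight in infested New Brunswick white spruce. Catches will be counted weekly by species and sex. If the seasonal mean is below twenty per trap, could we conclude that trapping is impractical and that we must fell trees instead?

**Comments**

This would judge a whole method by one version of its bait. A count reflects both how many animals are available and how well the imitation signal suits them. Since signals differ among populations, even a regional product can make good collecting ground look poor.

The Atlantic lure is built around frontalin and fits eastern pheromone production badly, which probably accounts for its weak showing in New Brunswick. A mean below twenty would be unsurprising, and would show only that this lure is inadequate. You might fell trees needlessly, because a blend modelled on local emissions can raise catches fourfold or more. That gain rests on limited sampling, so measure it before deciding.

1. Prepare MCOL, seudenol and spruce terpenes, with no frontalin.
2. Compare this with the Atlantic lure in ten randomized complete blocks, using identical terpenes and spacing of at least 15 m.
3. Identify all specimens, excluding eastern larch beetles from the totals.
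4. Divide 1,000 by the better lure's catch per trap, and reject trapping only if that many traps is unaffordable.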